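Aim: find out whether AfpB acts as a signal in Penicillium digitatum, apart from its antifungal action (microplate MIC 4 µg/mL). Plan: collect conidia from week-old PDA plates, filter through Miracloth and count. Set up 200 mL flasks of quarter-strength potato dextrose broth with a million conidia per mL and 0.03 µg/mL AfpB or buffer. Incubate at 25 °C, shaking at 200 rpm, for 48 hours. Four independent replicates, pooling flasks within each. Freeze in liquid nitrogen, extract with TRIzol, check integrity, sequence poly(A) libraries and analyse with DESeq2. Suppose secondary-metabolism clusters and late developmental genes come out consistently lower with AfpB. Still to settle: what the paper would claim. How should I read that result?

At 0.03 µg/mL, AfpB is about 130-fold below its MIC, and the flask inoculum is probably denser than the microplate one, so widespread killing seems unlikely. Is there too little to do anything? For a protein of roughly 6.6 kDa, this is about 5 nM, or nearly three million molecules per conidium. That is ample for signalling, but a cationic protein concentrating on spore surfaces could also delay germination slightly. An endpoint MIC would not reveal such a delay.

Then I consider how long the medium lasts. Quarter-strength broth supplies about 5 g/L of glucose, enough for roughly 2 to 2.5 g/L of dry mycelium. Starting from a few tens of milligrams of conidia per litre, that allows six or seven doublings. With around ten hours for germination and four to six hours per doubling, I would expect exhaustion somewhere between 35 and 50 hours, possibly sooner if nitrogen runs short. These are rough figures, but they put your harvest close to the transition into starvation.

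That transition is when many secondary-metabolism clusters and late developmental genes switch on. A treated culture running just a few hours behind could show exactly your result, consistently across replicates. Final biomass might even match, because both cultures approach the same nutrient ceiling. RNA integrity and library preparation concern me less, since neither should selectively lower these programmes in one arm.

I would read the result as lower expression at 48 hours, with a substantial risk that it reflects delayed growth, and would not yet claim a separate signalling role. I am fairly sure this design cannot distinguish the two. My one addition would be a time course from roughly 24 to 72 hours, measuring dry weight, residual glucose and a few affected transcripts. If expression lines up once cultures are matched for growth and glucose depletion, delay is the likely explanation. If repression persists at matched stages, a signalling claim becomes defensible.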